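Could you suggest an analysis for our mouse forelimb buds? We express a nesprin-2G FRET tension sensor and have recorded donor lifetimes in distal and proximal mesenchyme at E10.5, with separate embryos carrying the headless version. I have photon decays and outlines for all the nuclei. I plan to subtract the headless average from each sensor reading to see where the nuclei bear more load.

Compare the construct means before subtracting. Headless controls usually read shorter than their sensors, but limited evidence shows the order can reverse at mouse embryonic nuclear envelopes, making tension look negative. Accept yours as a baseline only if it reads shorter, localises correctly, stays constant between regions, and Rho-kinase inhibition moves the sensor towards it. Include a donor-only construct, which should read longest.

Fit each whole field with two exponentials, fix the fast lifetime as probable autofluorescence, and report only each nucleus's slow lifetime. Once force dependence is established, compare distal with proximal sensor readings, using embryos as replicates.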